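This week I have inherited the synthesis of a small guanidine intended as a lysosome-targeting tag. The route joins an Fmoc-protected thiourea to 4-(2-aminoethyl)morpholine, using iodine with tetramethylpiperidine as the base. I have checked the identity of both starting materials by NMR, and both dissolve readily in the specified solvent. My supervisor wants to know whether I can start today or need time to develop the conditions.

A hasty verdict would see “morpholine” and reject the base for no good reason. Tetramethylpiperidine competes for the carbodiimide when the intended partner is a secondary amine, such as a free morpholine NH, and that is when excess N-ethylmorpholine is needed. In my compound, however, the ring nitrogen is already alkylated. The group that couples is the primary amine on the side chain, and tetramethylpiperidine works for primary amines. I will start today with the existing conditions and confirm the product by mass as usual.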